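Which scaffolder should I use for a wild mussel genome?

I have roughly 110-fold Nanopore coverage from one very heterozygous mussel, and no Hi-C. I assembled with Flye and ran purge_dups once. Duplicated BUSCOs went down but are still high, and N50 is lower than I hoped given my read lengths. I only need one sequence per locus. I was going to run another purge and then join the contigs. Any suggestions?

Before scaffolding, use the haplotigs that purge_dups flagged to filter your reads, then run a completely new assembly. Many of your contigs probably end where divergent alleles split the graph. A second purge cannot reconnect them, but Flye often can once the competing allele's reads are gone.

Run LAST and last-split against the retained contigs and haplotigs together, so each read can find its own allele. Exclude those placed on haplotigs and give Flye all the others, unmapped reads too. Keep cycling until no haplotigs turn up. You will have around 55-fold coverage in filtered regions, so make sure that assembles adequately. Revisit the purge_dups cutoffs each time, because half depth will no longer imply redundancy.

Save every round, as an intermediate one may offer the best mix of high N50 and low BUSCO duplication. Your pick should preserve completeness and show mostly full depth with the original reads. Polish it last, and expect a haplotype mosaic.

Support for this comes from a few small tunicate genomes, with no benchmark against scaffolding, so keep your current purged assembly as the yardstick.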